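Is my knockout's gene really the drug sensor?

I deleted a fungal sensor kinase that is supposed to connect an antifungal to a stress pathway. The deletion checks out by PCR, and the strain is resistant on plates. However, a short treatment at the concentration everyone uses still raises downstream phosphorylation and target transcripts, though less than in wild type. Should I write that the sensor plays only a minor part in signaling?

Not yet. First divide your concentration by the wild-type IC90, the amount that inhibits growth by 90%. Customary doses can be enormous on that scale, and a resistant mutant may then respond through another route. Fludioxonil is a good illustration: signaling can require the sensor at 1 and 10 times the IC90 while partly bypassing it at 100 times. Looking only at the top dose makes a necessary sensor seem optional.

Run both strains with vehicle and about 1, 10 and 100 times your IC90, keeping culture age, medium and exposure fixed. Keep both readouts, and compare each with the strain's own vehicle control as well as untreated wild type, since knockouts can shift baselines.

Then look at the lowest doses that clearly activate wild type. If the knockout is flat there but responds to another stimulus, such as osmotic shock, report sensor dependence over that range and partial bypass above it. If it responds there too, you have evidence of sensor-independent input at low doses.

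Don't treat 100 as a general cutoff. Only titration will locate yours.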